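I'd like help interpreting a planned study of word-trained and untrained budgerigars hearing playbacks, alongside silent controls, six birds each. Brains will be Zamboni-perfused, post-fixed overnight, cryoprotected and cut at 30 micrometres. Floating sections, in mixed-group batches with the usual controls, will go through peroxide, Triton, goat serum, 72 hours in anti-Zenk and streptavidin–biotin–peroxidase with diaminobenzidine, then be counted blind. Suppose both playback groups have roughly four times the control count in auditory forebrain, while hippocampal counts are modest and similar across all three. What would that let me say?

Zenk marks recent activity-driven gene expression, so the informative pattern is a large rise that depends on both playback and brain region.

Low counts could in principle reflect poor fixation or failed staining. To produce this pattern, though, the failure would have to single out the silent birds. Perfusion and overnight post-fixation should fix a brain this small throughout, and 30 micrometre floating sections with Triton and 72 hours in primary give ample antibody access. Mixed batches spread any weak run across groups, while strong auditory labelling shows that the stain worked in the very brains with modest hippocampal counts. I would therefore read the counts as biological.

Use each bird as the unit of analysis, compare labelled nuclei per unit area, and test the group-by-region interaction. Six birds per group should reveal a fourfold effect with ordinary variability, although a modest training effect could go undetected, so give a confidence interval for the trained versus untrained difference. Because the comparison is with silence, the result concerns hearing these playbacks and does not establish selectivity for words.

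You could say that playback strongly induces Zenk in the auditory forebrain of both word-trained and untrained budgerigars, with no detectable increase in the hippocampus. The response is regionally selective, does not require word training, and shows no evident change in overall size with training.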